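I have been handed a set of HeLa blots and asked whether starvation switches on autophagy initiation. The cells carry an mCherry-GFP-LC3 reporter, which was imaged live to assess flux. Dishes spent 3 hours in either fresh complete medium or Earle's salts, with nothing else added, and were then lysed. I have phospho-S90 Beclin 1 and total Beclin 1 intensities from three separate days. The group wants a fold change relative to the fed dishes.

My first question is whether the fed dishes make a fair baseline. They would not if flux had been measured by giving them bafilomycin A1. At the usual 100 nM for 3 hours, that drug raises S90 phosphorylation even in fed cells, apparently through reactive oxygen species, since N-acetylcysteine can prevent the rise. Dividing by such a lane could make the starvation response look too small.

Here, though, flux came from the reporter, and the dishes received only medium or salts. Every lane is already free of drug, so the comparison the group asked for is the right one, and I have no reason to request an antioxidant control.

I will check that the bands are unsaturated, subtract background, and divide phospho-S90 by total Beclin 1 in each lane. Calling that ratio P, I will calculate P(starved)/P(fed) within each day and report all three values with their geometric mean. If they are consistently above one, I will conclude that starvation increased this initiation signal.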